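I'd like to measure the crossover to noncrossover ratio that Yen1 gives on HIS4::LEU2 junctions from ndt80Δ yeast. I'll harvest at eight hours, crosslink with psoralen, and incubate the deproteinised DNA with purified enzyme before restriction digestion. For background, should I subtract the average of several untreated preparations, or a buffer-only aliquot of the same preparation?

Many would worry about junctions migrating off the fragment ends, but your crosslinks restrain that. The subtraction needs more thought, since it fails when a treatment takes material from a process that keeps adding product to the control. In living ndt80Δ cells, new breaks keep yielding noncrossovers, and an induced nuclease probably cuts their precursors, making itself look crossover-biased.

That requires ongoing breakage and repair, however, and your extraction removes the proteins responsible for both. The products already in the DNA are a fixed background, with no future noncrossovers for Yen1 to displace.

Ordinary subtraction is therefore sound. Use the buffer-only aliquot, because it starts with exactly the same products. Incubate it alongside, subtract each band's share of lane signal, and take the ratio.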